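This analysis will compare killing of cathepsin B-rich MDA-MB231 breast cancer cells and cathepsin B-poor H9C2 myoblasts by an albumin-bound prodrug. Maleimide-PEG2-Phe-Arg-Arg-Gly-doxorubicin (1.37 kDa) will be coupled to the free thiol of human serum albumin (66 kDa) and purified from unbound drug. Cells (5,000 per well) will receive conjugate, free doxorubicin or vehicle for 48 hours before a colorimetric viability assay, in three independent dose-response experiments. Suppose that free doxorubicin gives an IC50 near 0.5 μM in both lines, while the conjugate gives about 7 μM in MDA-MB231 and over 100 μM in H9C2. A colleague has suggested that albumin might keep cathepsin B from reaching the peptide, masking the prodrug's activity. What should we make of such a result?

Let's start with our colleague's concern. Albumin is roughly 8 nm across and the linker only 2–3 nm long, so cathepsin B could well cut the intact conjugate slowly. But after endocytosis, albumin itself is unfolded and digested in lysosomes over hours, and we are allowing 48. Shielding should therefore be temporary. For it to hide the activity, we would need little killing in either line, yet we have an IC50 of 7 μM.

Can uptake supply enough drug? If we assume roughly 0.1 pL of fluid taken up per cell per hour, we get about 5 pL over the assay, or twenty million conjugate molecules at 7 μM. That is about 15 μM in a 2 pL cell, a plausible toxic load, and the medium is barely depleted. Free doxorubicin crosses membranes and accumulates on DNA, so a fourteenfold potency gap is unsurprising even without obstruction.

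Could free doxorubicin, left over or released in the medium, explain the killing instead? We would need 0.5 out of 7 μM, or about 7%. But H9C2 is equally sensitive to free drug and remains above half viability at 100 μM conjugate, which caps any shared free fraction at roughly 0.5%. That is far too little.

Finally, the lines may take up albumin at different rates. A severalfold difference is plausible and could contribute to the gap. That would still be selective killing, but it limits how much we can credit to cathepsin B alone.

So we should read this as an active prodrug with more than fourteenfold selectivity for MDA-MB231, consistent with cathepsin B-dependent release. Albumin may slow cleavage, but it has not masked activity, and we have no reason to redesign the linker. To establish the enzyme's contribution, we would test whether cathepsin B inhibition or knockdown raises the conjugate's IC50 while leaving that of free doxorubicin unchanged.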